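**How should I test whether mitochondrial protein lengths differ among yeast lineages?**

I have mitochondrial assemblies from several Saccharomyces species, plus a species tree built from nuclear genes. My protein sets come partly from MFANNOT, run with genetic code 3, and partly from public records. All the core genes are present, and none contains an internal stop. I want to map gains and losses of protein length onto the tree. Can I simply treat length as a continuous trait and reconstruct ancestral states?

**Best answer**

Redo the gene boundaries first, or you may reconstruct the history of flanking DNA. With code 3, MFANNOT allows genes to open at AUA, which has not been established as an initiator in these mitochondria. Chance AUA codons in the AT-rich upstream sequence then lengthen the predicted proteins. Your checks cannot detect this because the reading frame is intact, and relatives with similar flanks may share a convincing false gain.

Reannotate everything, including the public genomes, with `-g 4`. Its stop codons are identical to those of code 3. Splice the coding sequences from the new coordinates and translate them yourself under code 3. The proteins supplied by the code 4 run are wrong at CUN and AUA for Saccharomyces.

Next, verify AUG starts and align against curated homologs, looking also for intron errors, truncations and readthroughs, since these alter length too. Subtracting the new lengths from the old will show how much variation came from annotation. Fit your trait model to whatever differences remain.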